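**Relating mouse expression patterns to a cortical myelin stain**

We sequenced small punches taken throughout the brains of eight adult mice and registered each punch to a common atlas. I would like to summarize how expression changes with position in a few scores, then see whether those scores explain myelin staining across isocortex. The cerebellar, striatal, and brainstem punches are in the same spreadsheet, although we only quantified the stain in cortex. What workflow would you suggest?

Learn the scores from the entire spreadsheet, and filter to isocortex when you draw the maps. Those very different punches may look as though they would overwhelm the model. However, partial least squares (PLS) against position seeks variation that tracks location, and contrasts between structures can expose axes that are faint within cortex.

Remove animal effects with all structures pooled. Put centered expression in X, and put standardized distance from the midline, anterior-posterior position, and dorsal-ventral position in Y. Pick the number of PLS components by cross-validation, also testing on withheld mice. Refit on every punch and multiply X by the rotation matrix to get scores. Now interpolate the cortical scores, average scores and staining over identical areas, and regress staining on the scores together.

Don't force three components, because the third human gradient may have no mouse counterpart. The benefit itself has only limited support, from human data, so run a cortex-only version and bootstrap the difference in R². Include a spatial null and a position-only baseline. Don't assume this advice carries over to PCA.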